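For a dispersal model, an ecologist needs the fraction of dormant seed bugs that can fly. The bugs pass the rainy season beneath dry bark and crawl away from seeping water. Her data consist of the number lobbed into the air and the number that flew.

Taking that ratio as ability could label capable bugs flightless. If a fraction A can fly and a fraction R of those respond, the expected flying fraction is A × R. Dormancy can push R to zero for lobbing, whatever A is.

Raise R using their aversion to wetness. Place about 20 on a wet earthen tile half submerged in a tray, clear of the walls, so that leaving requires flight. Fliers divided by bugs tested estimates a minimum for A. Evidence comes from one darkling beetle, so first try both tests on separate dormant groups.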